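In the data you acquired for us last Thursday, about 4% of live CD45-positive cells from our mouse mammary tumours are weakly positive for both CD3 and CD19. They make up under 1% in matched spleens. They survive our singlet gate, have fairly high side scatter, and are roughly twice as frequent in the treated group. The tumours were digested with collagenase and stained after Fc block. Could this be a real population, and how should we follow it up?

It could be real, but my best bet is autofluorescent macrophages with some nonspecific antibody binding. Weak signal for both markers, high side scatter and enrichment in tumour all fit, and treatment could double their frequency by recruiting myeloid cells. I didn't acquire Thursday's data and don't have the files, so I'm going on your description.

Start by backgating the existing events onto CD11b, F4/80 or CD64, if included, and plotting them against an empty channel. A diagonal that also appears in unstained tumour indicates autofluorescence. If the signal appears only after staining, suspect dye binding, since macrophages take up cyanine tandems such as PE-Cy7 despite Fc block. Also check whether the cells hug the viability cutoff, and inspect the single stains for compensation errors.

The next possibility is T and B cell conjugates, which can survive a singlet gate, although they usually carry nearly full brightness for both markers. Check scatter width and whether they carry both TCRβ and B220. Macrophages that have engulfed lymphocyte material, or lymphocytes that have exchanged membrane, are also possible. True dual expression is the least likely explanation.

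For the next run, include unstained tumour and CD3 and CD19 fluorescence-minus-one controls from both groups. Add CD11b, F4/80, TCRβ and a second B cell marker, use a commercial monocyte blocker alongside Fc block, and put CD3 and CD19 on bright, well-separated dyes without cyanine tandems. Keep 2 mM EDTA in the buffer and filter just before acquisition. Exclude macrophages before gating lymphocytes, and use counting beads to report cells per gram.

If the cells lack macrophage markers, check c-Kit and FcεRIα for mast cells, which can bind antibodies nonspecifically despite Fc block. That is a less certain explanation in tumours, so test it with matched isotypes in place of CD3 and CD19, since a fluorescence-minus-one control can't show binding by the antibody it omits.

If the population survives all that, use imaging cytometry, or sort and examine it by microscopy, to see whether single cells carry both markers on their surface. Only then would I pay for single-cell receptor sequencing. If they prove to be macrophages, quantify them properly, because that doubling may be a real treatment effect.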